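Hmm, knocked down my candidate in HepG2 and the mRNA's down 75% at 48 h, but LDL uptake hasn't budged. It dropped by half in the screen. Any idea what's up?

My best bet is an off-target screen hit if you've changed siRNAs, or leftover protein if you haven't.

1. To test for an off-target effect, run the screen's siRNA beside two or three independent ones. If only the original lowers uptake at similar knockdown, it's probably an artifact.
2. Protein can lag behind mRNA, or the remaining 25% may be enough. Measure uptake at 72 and 96 hours, with a western.
3. The assay may have lost its range. Check that LDLR siRNA sharply reduces uptake. If not, match the screen's cell density and use lipoprotein-deficient serum overnight to raise LDLR.

All three fit in one experiment. Measure uptake per cell, since cell loss can mimic a hit. If it's still ambiguous, use CRISPR knockout or an siRNA-resistant rescue.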